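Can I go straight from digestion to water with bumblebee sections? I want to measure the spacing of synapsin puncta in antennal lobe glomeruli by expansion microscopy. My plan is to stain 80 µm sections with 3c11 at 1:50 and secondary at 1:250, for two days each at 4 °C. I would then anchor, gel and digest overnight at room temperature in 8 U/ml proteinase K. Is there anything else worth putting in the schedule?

Try a second round of antibodies before the water. Expanded specimens are generally dimmer than conventional ones, and people tend to accept this because they assume proteinase K leaves nothing to stain. Yet in honeybee sections digested like yours, repeating the primary and secondary improves the signal, at least anecdotally. It has not been established for bumblebees or for any particular antibody, so spend one brain finding out.

1. Stain, anchor, gel and digest as planned. Keep that initial staining, because nobody has shown that labelling after digestion is enough by itself. Carry one section through with secondary but no primary as your control.
2. Wash out the protease and set aside one stained gel with no further treatment. This is your baseline.
3. Give another gel two more days in 3c11 at 1:50, wash, and give it two days in secondary at 1:250, all at 4 °C. Repeating both is the default because digestion might make surviving epitopes easier to reach, or new secondary might bind anchored pieces of the old primary.
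4. Give a third gel only the repeat secondary, to see whether you can save the primary.
5. Give the control its second round of secondary, still without primary. It will show any nonspecific sticking.
6. Wash and expand all four gels, and measure each one's linear expansion. Honeybee samples range from just over twofold to about four and a half fold, so do not assume yours will match one another.
7. Image comparable glomeruli at the same settings and depth. Correct each gel for its own factor, remembering that label concentration falls with the cube of linear expansion.

Look for brighter puncta together with a dark control. If the gel given both antibodies is best, add those four days to your protocol. If secondary alone is as good, repeat only that. If neither raises the specific signal, go straight from digestion to water.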